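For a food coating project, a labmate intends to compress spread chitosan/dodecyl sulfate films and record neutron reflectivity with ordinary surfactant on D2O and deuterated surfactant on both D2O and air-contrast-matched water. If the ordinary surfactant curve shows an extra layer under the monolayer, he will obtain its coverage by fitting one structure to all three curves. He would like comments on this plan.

Test that common coverage first. In spread hyperbranched polyethylene imine/dodecyl sulfate films at 40 mN/m, deuterated surfactant on D2O resolves no patches while the other two combinations jointly fit roughly 40%. That need not carry over to chitosan, but a similar mismatch would distort his number.

He should free each curve's coverage in turn, allowing zero and presuming no direction. If one clearly improves, he should retry sharing with other plausible polymer profiles and proton exchange fractions. Any isotope claim needs independent confirmation. He should keep one coverage unless those shared models fail, and then try separating only that curve.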